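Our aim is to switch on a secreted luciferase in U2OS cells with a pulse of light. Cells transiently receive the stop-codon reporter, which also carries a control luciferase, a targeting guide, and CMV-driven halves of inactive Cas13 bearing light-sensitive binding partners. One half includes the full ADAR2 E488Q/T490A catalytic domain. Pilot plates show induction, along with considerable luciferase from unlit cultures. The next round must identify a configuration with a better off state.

Most people would begin by shortening the guide. We will defer that, because overexpressed hyperactive deaminase can restore the reporter with no guide present, and a shorter spacer may merely weaken induction.

We will first locate the background. At matched deaminase expression, we will record normalized luminescence from reporter only (R), reporter with the deaminase half (A), those components with guide (G), and the full system unlit (D) and lit (L). We will treat A−R, G−A and D−G as rough estimates of unguided editing, guide-driven editing and reassembly. A non-targeting guide and a deaminase fused to an unrelated protein will check those assignments.

If A−R accounts for most of D−R, as expected, the main comparison will be among wild-type, E488Q and E488Q/T490A domains. The last tends to increase leak along with induced editing. We will select by L/D among variants that edit sufficiently, then verify by RT-PCR sequencing.

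Because this expectation has been tested only narrowly, a large G−A will redirect us to guides, and a large D−G to the split site or dimerizer.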